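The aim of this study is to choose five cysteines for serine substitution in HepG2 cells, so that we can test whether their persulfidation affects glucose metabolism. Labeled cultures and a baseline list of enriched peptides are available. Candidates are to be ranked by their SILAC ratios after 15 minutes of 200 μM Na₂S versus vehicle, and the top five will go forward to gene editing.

Ranking will wait until a pilot demonstrates induction, because even noise has a top five. Brief sulfide exposure can increase almost no sites while polysulfide or hours of slow donor increases most. Reports conflict for untested reasons, with sulfide salts raising total persulfidation in some cells over 1 to 24 hours. We will therefore compare vehicle, Na₂S, and Na₂S₄ (200 μM, 30 minutes) in our own assay. If Na₂S raises sites reproducibly, ranking proceeds. If only Na₂S₄ does, we will rank its sites and describe them as polysulfide-susceptible. If neither does, we will troubleshoot before editing.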